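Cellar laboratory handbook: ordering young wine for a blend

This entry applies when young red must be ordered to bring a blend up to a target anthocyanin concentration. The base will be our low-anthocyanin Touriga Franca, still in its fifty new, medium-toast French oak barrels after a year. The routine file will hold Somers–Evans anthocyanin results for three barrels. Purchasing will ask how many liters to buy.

1. Hold the calculation. This wine's Somers–Evans anthocyanins vary 30–50% between barrels, about tenfold more than total phenols, so a three-barrel mean can badly misjudge the order.
2. Test duplicate draws from six barrels by Somers–Evans and liquid chromatography. Chromatography can be far steadier in other oak-aged reds but must earn its place here.
3. If duplicates agree, try the steadier assay, since it needs fewer barrels. Otherwise, correct handling and repeat.
4. For ±15% at 95% confidence, sample n = (t × CV/15)² barrels, possibly dozens. CV is the between-barrel standard deviation as a percentage of the mean, and Student's t has n − 1 degrees of freedom.
5. Put both wines and the target on that assay so they are comparable, then calculate the order.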